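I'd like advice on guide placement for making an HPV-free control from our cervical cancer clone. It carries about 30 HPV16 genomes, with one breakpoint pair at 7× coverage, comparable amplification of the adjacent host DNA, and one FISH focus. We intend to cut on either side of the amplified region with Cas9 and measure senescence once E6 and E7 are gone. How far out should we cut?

First establish that this deletion would remove all the virus. Your data could conceal a second, purely viral array, whose two host junctions are easily missed and which might keep supplying E6/E7. Run a virus-probed Southern with a single-cutting enzyme, plus a noncutter to detect episomes. Tandem viral copies give 7.9 kb, and the junction bands' signal fraction times 30 approximates your target's copies. Confirm by two-color virus and flank fiber-FISH, scoring every viral fiber. If virus-only arrays appear, locate them before ordering guides, because they may lie outside your cuts.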